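Antibody staining is supposed to tell vaccine researchers how much properly processed HIV envelope protein a cell displays. But a sugar chain can shield the spot that the antibody recognizes, making a plentiful protein look rare. Antibodies aimed elsewhere correct the impression.

Materials chemists meet something similar when attaching proteins to hooks on polymer-coated nanoparticles. If the hooks stand no taller than the coat, most particles can stay empty despite excess protein, probably because neighboring chains bury the hooks. In each case, binding reports only what is exposed.

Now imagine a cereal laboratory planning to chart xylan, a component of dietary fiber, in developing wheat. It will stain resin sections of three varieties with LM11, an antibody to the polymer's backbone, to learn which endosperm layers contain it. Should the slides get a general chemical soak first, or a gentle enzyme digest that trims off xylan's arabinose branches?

Once again a single recognition site must speak for a whole molecule, and anything covering it will be read as scarcity. The backbone corresponds to the hook, and its attachments to the shielding sugar or polymer coat. Trimming one kind of attachment leaves the others, so whole layers might be wrongly written off.

That happens in differentiated oat. Three or four layers below the aleurone, the endosperm's outer skin, remain nearly invisible after the enzyme but stain strongly after alkali, probably because it strips acetyl groups. Whether wheat does the same needs testing.

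The laboratory should choose the soak, keeping neighboring enzyme-only sections for comparison. That means 30 minutes in 2 M urea, a rinse, and initially 30–60 minutes in 0.1 M sodium hydroxide, washed out before staining. It should settle on the gentlest treatment that gives full signal with sections intact.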